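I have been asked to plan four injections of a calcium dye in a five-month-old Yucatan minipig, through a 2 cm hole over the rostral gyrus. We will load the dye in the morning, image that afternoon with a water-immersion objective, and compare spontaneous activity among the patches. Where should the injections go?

I will be choosing targets through an opening and relying on it to show them again. When a viewing frame shifts, a change of position can pass for a change of signal. DNA replication assays meet this when a deletion pulls the measured site toward the peak and makes a replication origin look stronger.

My frame is the skull. In young pigs like this one, remodeling covers lateral cortex within 1–3.5 months, and a good injection can then look like a failed one. But that takes bone growth, and I am imaging within hours of drilling. The hole will still frame the cortex I injected.

I will therefore spread the four sites across the opening as usual, far enough apart to keep the patches distinct, avoiding large vessels and leaving room for the objective. No offset toward the midline is needed.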